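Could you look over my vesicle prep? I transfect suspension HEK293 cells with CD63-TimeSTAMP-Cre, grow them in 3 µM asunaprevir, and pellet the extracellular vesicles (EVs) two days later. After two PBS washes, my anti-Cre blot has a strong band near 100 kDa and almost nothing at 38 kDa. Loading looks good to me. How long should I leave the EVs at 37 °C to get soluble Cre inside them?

Make a new batch with no asunaprevir at any stage. EVs produced in the drug stay almost entirely uncleaved, even after washing and days of warming. Retained inhibitor might be responsible, but that is unproven. You can load Cre without protecting the linker, apparently because cleavage is slow enough for CD63 to sort some fusion first.

1. Transfect a drug-free culture, a small 3 µM culture as an uncleaved reference, and an unanchored Cre control.
2. Harvest at about 48 hours, purify, and use or freeze the EVs straight away.
3. Blot lysates and equal particle numbers. Calculate free/(free + fusion), but choose the condition giving the most 38 kDa signal per particle.
4. Confirm that Cre is inside by showing that added protease digests it only with detergent.

If you need more free Cre, reclone with a Synechocystis DnaB mini-intein carrying C1A and S155D.

This advice rests on limited blot evidence, so compare aliquots held for 0 and 24 hours at 37 °C. Unless they differ, treat cleavage as finished at isolation.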